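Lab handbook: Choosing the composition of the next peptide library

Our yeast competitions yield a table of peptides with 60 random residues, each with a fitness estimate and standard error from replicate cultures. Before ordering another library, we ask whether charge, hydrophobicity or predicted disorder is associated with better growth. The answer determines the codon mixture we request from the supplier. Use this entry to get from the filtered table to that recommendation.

Distinct sequences in a random library can be close relatives, created by mutation or during construction. They survive read filters and recur across replicates. One family can supply a fifth of the rows, so an ordinary regression may recommend the composition of a single ancestor. How common such large families are is poorly established, so check every library.

1. Calculate all pairwise Hamming distances, meaning counts of mismatched residues. Include constant flanks, because they also mutate. Use edit distance for unequal lengths.

2. Plot the distances. Unrelated peptides center on L(1 − Σp²), where L is the number of random positions and p is each residue's frequency. That is about 56 here, so near matches indicate kinship.

3. Cluster by single linkage, joining any pair within a cutoff. Scan cutoffs and choose one where membership is stable, so the grouping is not arbitrary. If none is stable, inspect alignments and report how the answer changes with the cutoff.

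4. List family sizes and the apparent hits in each, to reveal whether one lineage supplies much of the evidence. If all are singletons, analyze the sequences as they are.

5. Regress fitness on the peptide properties with family as a random effect. This matters most, because treating relatives as independent exaggerates both their influence and your certainty.

6. For an interpretable R², give each sequence the weight w = 1/SE², collapse each family to Σwx/Σw for each variable x, and fit with family weights Σw.

7. Refit using only each family's highest-weight member, because numerous singletons shrink mixed-model residuals. Never select by fitness, which favors lucky measurements. Base any hit rate and interval on these representatives too.

8. Recommend a new mixture only for trends that persist, and record both sequence and family totals. Note that the trends describe detectable families, since harmful peptides may have vanished before counting.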